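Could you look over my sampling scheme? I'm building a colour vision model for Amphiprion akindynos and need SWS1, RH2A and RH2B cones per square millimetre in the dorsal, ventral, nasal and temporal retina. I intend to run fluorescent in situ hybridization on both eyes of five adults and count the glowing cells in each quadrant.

Keep one eye per fish fixed and unhybridized, and get your abundances there. Counting hybridization signal in this anemonefish generally yields lower densities and more scatter between animals, which your model would inherit. The difference has only been judged qualitatively, so there is no ready correction factor.

Use the probed eyes to confirm that SWS1 fills the single cones and that RH2A and RH2B occupy opposite halves of nearly all double cones. Then count by shape in each unhybridized quadrant. Enter single cone density for SWS1, and double cone density for each RH2 class.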